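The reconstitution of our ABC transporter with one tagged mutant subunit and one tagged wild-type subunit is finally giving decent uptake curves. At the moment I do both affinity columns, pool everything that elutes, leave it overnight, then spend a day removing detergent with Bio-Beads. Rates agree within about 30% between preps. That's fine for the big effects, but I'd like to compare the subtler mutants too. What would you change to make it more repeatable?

Most of that scatter probably comes from how much active transporter reaches the liposomes, so I'd start there.

1. Normalize uptake to incorporated protein, measured by running floated proteoliposomes on a gel beside standards.
2. Pool only peak fractions and reconstitute the same day, since time in detergent costs activity. Spin at 100,000 g for 20 minutes first.
3. Fix the protein, lipid and detergent amounts, using one aliquoted lipid batch.
4. Make Bio-Beads your overnight step, with three or four weighed additions on a fixed schedule.
5. Reconstitute a doubly tagged wild type alongside, and report ratios from three independent preps.

Try splitting one prep into three reconstitutions first. If they disagree, concentrate on the lipids and beads, and if they agree, on the purification.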